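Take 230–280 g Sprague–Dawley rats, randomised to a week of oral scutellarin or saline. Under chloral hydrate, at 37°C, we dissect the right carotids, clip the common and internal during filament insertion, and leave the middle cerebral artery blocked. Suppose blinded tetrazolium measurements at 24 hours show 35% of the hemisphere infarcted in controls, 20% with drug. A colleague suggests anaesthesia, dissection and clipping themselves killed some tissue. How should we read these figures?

The clips go on one side only, and only while we insert the filament. A Sprague–Dawley rat has a functioning circle of Willis, so the left carotid and the vertebral arteries continue to supply the right hemisphere during those minutes. For the preparation itself to leave tissue unstained by tetrazolium, flow would have to fall severely and stay low. In a healthy adult rat, even tying off one common carotid permanently does not ordinarily do that without added hypoxia or hypotension. The dissection stays in the neck, and routine anaesthesia at normal body temperature does not produce an infarct. We would therefore expect sham-operated brains to stain red throughout, with essentially nothing to subtract from either figure. Both randomised groups also undergo the same preparation, so it offers no explanation for the gap between them.

We can read the infarcts as the result of blocking the middle cerebral artery. Scutellarin pretreatment reduced their size at 24 hours from 35% to 20% of the hemisphere, a fall of 15 percentage points, or about 43%.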